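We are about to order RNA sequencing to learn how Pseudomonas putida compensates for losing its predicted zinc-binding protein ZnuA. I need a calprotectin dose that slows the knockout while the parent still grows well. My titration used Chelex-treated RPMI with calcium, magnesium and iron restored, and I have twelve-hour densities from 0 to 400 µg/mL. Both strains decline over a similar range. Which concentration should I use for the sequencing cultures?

Most people would take the dose that halves the parent's growth. Here, that risks sequencing two manganese-starved cultures, because calprotectin removes manganese too, and having ZnuA cannot compensate.

Redo the whole titration with 25 µM MnCl₂, still adding no zinc. That exceeds what your top dose can bind, letting the parent benefit from its zinc importer. Choose a dose where the knockout lags and zinc restores it, and keep the manganese in your sequencing cultures. This has not worked uniformly across labs, so verify the separation and manganese tolerance before harvesting RNA.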